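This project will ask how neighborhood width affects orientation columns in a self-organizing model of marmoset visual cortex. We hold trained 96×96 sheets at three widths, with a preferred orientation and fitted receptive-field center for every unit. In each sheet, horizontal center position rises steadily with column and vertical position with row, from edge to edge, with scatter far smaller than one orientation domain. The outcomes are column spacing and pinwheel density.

Both outcomes will be measured directly on the sheets. Replotting units in visual space is necessary when widely separated parts of a grid may cover the same image location, because grid domains can then overlap into a salt-and-pepper mixture. Our fitted centers already establish smooth global retinotopy, so replotting would reproduce the same pattern. We will therefore color each sheet by orientation, estimate spacing from the map's dominant Fourier wavelength, and count pinwheels per squared spacing. These values will be compared across neighborhood widths and with marmoset maps.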